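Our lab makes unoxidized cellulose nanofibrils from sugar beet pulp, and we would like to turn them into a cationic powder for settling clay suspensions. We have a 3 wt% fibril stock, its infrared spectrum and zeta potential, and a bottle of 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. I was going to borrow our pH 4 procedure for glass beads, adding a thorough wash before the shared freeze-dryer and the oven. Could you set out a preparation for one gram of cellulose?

Run the reaction at pH 8. The bead procedure keeps silanols stable in acid and relies on heat to fix them. With a wash ahead of the oven, you could lose practically all the reagent, even from a large excess. A day in mild alkali gives wash-resistant charge, probably by allowing condensation beforehand.

1. In a fume hood, mix 33 g of your stock with 133 mL of methanol for 30 minutes.
2. In another vessel, add 83 mL of the silane solution to 333 mL of water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Pour the two together, restore pH 8 if necessary, and stir unheated for 24 hours.
4. Spin down the solids, wash them well with water, and freeze-dry them.
5. Cure for one to three hours at 110–150 °C. The best setting is unknown, so begin at the gentle end.

The dose in mmol/g is 1000 × solution mass × silane mass fraction / (496 × dry cellulose mass), with masses in grams. Here it is about 60. Smaller amounts are untested, so judge any reduction against a full-dose batch.

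Next, wash a sample with ethanol and analyze it beside untreated fibrils. Look for a change from negative to positive zeta potential and for infrared bands near 2850 and 1467 cm⁻¹. Solid-state carbon-13 NMR should reveal alkyl signals at 12–33 ppm. In thermogravimetry, extra losses around 230 and 470 °C indicate retention, while a lone step around 350 °C indicates failure. None of these separates grafted silane from deposited polysiloxane.

Finally, examine redispersed powder by electron microscopy. Expect imperfect redispersion and some particles around 10 µm, presumably self-condensed silane. The recipe rests on a single fibril type, so complete these checks on your beet material before scaling up, and include untreated fibrils in your settling tests.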